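How much should a control leave out? I have been reading about fruit flies that redistribute their day and night activity when their clock cells overproduce a protein. Against parents making no extra protein, this looks specific. Yet unrelated proteins can do it too, possibly because making them burdens the cell.

Prime editing has a similar trap. Loss of a reporter protein is taken to measure installation of a stop codon, but merely directing the editor's DNA-nicking enzyme to the gene can lower the protein, by an unknown route. A non-targeting guide misses this.

Both controls remove the agent's presence along with its special ability.

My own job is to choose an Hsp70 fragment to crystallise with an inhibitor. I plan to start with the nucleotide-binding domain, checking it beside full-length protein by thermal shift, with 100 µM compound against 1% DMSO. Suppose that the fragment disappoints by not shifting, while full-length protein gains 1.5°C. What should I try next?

I would be comparing an additive with no additive, so anything that similar molecules do just by being there would count as recognition. My inhibitor corresponds to the extra protein or targeted editor, and DMSO to the parents or non-targeting guide. The mechanism would differ, probably being weak contact with hydrophobic surfaces that the fragment lacks. I could spend months crystallising the other domain in search of an imaginary pocket.

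A 1–2°C shift that vanishes on truncation need not mark a site, because a detergent can give that pattern. So next I will run both constructs, at 7.5 µM with matched DMSO, with vehicle, inhibitor, ADP and 100 µM CHAPS. Laboratories get mixed results, and detergents can lower melting temperatures as well as raise them, so I need my own direction and size. Then I will test saturation by surface plasmon resonance, in twofold dilutions from 200 µM if solubility allows, and stoichiometry by calorimetry. I will choose a new fragment only if binding saturates at a plausible ratio and the constructs agree.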